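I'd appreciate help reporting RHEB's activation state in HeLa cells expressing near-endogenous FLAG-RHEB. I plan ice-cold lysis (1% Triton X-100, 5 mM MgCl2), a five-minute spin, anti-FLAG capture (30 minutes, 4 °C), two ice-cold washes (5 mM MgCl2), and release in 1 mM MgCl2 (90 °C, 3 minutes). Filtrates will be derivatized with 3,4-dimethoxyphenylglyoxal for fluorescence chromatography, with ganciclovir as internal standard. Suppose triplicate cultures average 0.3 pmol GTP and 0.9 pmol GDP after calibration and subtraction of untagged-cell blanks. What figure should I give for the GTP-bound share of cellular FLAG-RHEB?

Report about 25% GTP-bound, calculated as GTP/(GTP + GDP) = 0.3/(0.3 + 0.9). Each RHEB molecule holds one nucleotide, so this ratio gives the share of nucleotide-loaded protein in the active state.

Hydrolysis during capture would lower the figure, but RHEB's intrinsic GTPase is very slow, and cold, dilution and washing sharply limit stimulation by TSC2. Magnesium keeps the nucleotide bound until heating unfolds the protein, and three minutes at 90 °C destroys little free GTP. Losses of whole protein affect both forms alike and cancel in the ratio. Calculate the percentage for each culture, then give the mean and standard deviation with n = 3.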